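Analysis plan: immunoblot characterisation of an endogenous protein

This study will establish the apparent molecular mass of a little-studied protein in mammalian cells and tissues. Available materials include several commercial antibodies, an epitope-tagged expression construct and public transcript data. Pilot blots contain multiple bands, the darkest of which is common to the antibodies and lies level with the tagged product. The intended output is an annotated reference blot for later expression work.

Every plausible band will be evaluated separately. Darkness, supplier agreement and alignment with the tagged product will not decide identity, since related immunogens can yield a shared cross-reaction and tags can cause disproportionate slowing. Together these effects can draw attention away from a weaker, faster-running target.

1. Antibodies with overlapping immunogens will count as one group, and at least two unrelated regions will be covered.
2. Tagged, untagged and empty-vector transfections will be probed for the protein itself. The untagged product will define position. No fixed tag correction will be applied, because evidence on the shift is too limited to generalise.
3. Samples will be selected for high transcript abundance.
4. Every antibody will be tested on equally loaded parental and depleted lysates. We will verify depletion ourselves, as catalogued mutants can retain full-length transcript.
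5. If no clean knockout exists, we will add a species that differs within one immunogen, enriching the target if scarce. A true candidate should be missed by that antibody but detected through a conserved region.

Assignment requires loss on depletion, detection through unrelated regions and migration consistent with the untagged product. Bands surviving effective depletion will be labelled probably nonspecific, and unresolved bands will be reported by size alone.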